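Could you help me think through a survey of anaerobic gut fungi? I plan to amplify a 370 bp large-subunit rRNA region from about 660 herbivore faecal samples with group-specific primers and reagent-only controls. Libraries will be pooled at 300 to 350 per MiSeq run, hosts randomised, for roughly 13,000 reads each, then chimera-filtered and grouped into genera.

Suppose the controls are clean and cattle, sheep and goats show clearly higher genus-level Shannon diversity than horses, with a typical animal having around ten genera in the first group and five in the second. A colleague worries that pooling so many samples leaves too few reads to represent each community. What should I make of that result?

If I imagine this result proving wrong despite clean blanks, I need a step that loses genera from horses or adds them to ruminants. Shallow sequencing is one candidate, since blanks say nothing about coverage. But 13,000 reads are being spent on only five to ten genera. A genus at 1% gives about 130 reads, and one at 0.1% gives about 13, so it is almost never missed. A genus at 0.01% might escape, but it contributes only about 0.001 to Shannon diversity. For comparison, five versus ten equally abundant genera differ by about 0.7. Uneven pooling will leave some libraries smaller, but even a couple of thousand reads would estimate this index well, and randomising hosts keeps run effects from tracking species.

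The other step I can't see through blanks is primer matching. Could horses carry genera that fail to amplify? To erase the difference, several reasonably abundant genera would have to drop out of most horses while ruminant genera were spared. With group-specific primers in conserved large-subunit sequence, I could believe in an occasional missed lineage, but a loss that large and selective seems unlikely.

I would take the result at face value: the sampled cattle, sheep and goats have more diverse faecal anaerobic fungal communities at genus level than the horses. Pooling 300 to 350 libraries is adequate for that comparison. I would show your colleague rarefaction curves of Shannon diversity, which should flatten well before 13,000 reads, and keep the design.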